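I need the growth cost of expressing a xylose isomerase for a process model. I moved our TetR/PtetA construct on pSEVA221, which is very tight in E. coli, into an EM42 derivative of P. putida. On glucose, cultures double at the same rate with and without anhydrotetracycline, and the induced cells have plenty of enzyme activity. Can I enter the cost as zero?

Entering zero could hide a cost that both cultures are paying. In your strain, expect roughly 1-fold induction from that cassette, because it can be almost fully on without inducer, even on a low-copy vector. Evidence is limited and other labs' Tet cassettes, including namesakes, do switch, so check yours. Put GFP in the identical construct and calculate (induced − empty)/(uninduced − empty) from cytometry medians after two hours. Bright, overlapping peaks and a ratio near one mean you never had an off control. Estimate the cost against the same plasmid lacking the isomerase gene.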